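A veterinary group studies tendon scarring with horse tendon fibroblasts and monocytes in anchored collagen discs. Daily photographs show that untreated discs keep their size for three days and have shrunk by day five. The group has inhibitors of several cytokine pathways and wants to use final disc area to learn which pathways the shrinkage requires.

Most people would add each inhibitor at casting. Consider, though, how the final area arises.

Cells exchange signals during the lag and pull afterward. Area loss is therefore the accumulated result of successive stages, which may need different pathways. A drug's effect depends on its activity during the relevant stage and on whatever earlier exposure has changed. A casting dose might fade, provoke adaptation or alter the monocytes. It follows that unchanged area cannot exclude a pathway. Replenishment addresses only fading, so the time of first exposure must vary.

For each inhibitor, dose separate triplicates at 0, 24 or 48 h, keeping them drug-free until then. Add to the existing medium to retain secreted factors, match vehicle throughout, and confirm that shrinkage has not begun. Calculate contraction as 100 × (starting area − final area) / starting area, and compare with vehicle within each horse. Verify target suppression before accepting a negative.

Limited evidence from fibroblast–monocyte gels favors immediate TGF-β receptor blockade but delayed JAK blockade. The staggered additions will test whether these horse cells behave similarly.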